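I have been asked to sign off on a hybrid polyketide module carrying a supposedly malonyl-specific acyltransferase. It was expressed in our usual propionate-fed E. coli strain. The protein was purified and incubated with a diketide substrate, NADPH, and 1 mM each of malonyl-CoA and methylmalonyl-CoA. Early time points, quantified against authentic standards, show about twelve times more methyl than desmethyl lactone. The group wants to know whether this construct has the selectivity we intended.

Mostly methyl product can mislead when it is made inside propionate-fed E. coli, where malonyl-CoA is scarce. There I would add matBC and feed malonate before judging. These lactones, however, came from purified protein given equal amounts of both extenders and sampled early. The expression host's pools play no part, so I can read the product ratio directly as the module's selectivity. I will report that this construct favours methylmalonyl-CoA about twelvefold under these conditions and does not do what we intended. We should move to the next design.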